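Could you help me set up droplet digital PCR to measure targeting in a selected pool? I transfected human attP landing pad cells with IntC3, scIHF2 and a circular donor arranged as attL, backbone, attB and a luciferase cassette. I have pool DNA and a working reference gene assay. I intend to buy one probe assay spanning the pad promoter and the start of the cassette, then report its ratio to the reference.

A promoter-to-cassette assay is the conventional choice, but it could read nearly zero in a successfully targeted pool. IntC3 prefers the donor's attL over attB and brings in the entire plasmid, leaving kilobases of backbone between your primers.

Redraw the allele starting from attL: promoter, attP, backbone, attB, luciferase, attL, remaining pad. Build your main droplet assays across the promoter/backbone and cassette-end/pad boundaries. Since this bias has been little tested across loci, add assays for attB entry and backbone-free insertion. Sequence the amplicons before assigning counts to routes.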